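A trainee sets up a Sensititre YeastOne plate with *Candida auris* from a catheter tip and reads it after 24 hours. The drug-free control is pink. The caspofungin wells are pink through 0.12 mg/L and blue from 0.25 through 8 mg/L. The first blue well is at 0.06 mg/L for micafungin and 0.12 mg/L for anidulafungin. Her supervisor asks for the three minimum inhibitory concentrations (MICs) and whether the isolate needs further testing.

**1. When does color give a misleading caspofungin result for this species?**

The dye responds to metabolism, which can continue in inhibited cells. Some isolates with wild-type *FKS1* therefore stay pink at every caspofungin concentration and look resistant. Such a row is read at the lowest concentration showing about 50% less growth than the control, whatever its color.

**2. How should the trainee read her caspofungin row?**

Her row turns blue, so that problem has not occurred. She takes the first blue well, as the manufacturer directs, and records 0.25 mg/L. Estimating growth would only replace a clear endpoint with a subjective, off-label one.

**3. What are the other MICs, and is follow-up needed?**

Micafungin and anidulafungin are also read by color, giving 0.06 and 0.12 mg/L. She checks both because caspofungin alone should never decide echinocandin resistance. A value above 0.25 mg/L for either would prompt *FKS1* sequencing or confirmatory testing, although that screening threshold rests on limited evidence. Neither exceeds it, so she reports the results routinely.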